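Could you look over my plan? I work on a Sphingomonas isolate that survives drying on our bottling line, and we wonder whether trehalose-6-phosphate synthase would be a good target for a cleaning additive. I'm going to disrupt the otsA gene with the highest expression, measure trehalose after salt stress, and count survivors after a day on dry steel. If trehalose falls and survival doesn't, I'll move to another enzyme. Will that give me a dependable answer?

A product assay pools the output of every enzyme making that product, and its biggest contributor need not be the one that matters for your phenotype. The example I'd keep in mind is passaged Acinetobacter baumannii AB5075. Disrupting ppk1B there lowers starvation-induced polyphosphate and leaves biofilm and motility intact, while disrupting ppk1A reduces both behaviors without clearly lowering that polyphosphate. Results are mixed across labs, and the pattern isn't established for trehalose enzymes, so test for it in your isolate.

First, search your genome by protein similarity for OtsA paralogs, and list the other routes to trehalose. Next, make a mutant of each paralog and measure both trehalose and drying survival in all of them. That is the most important change to your plan. A mutant with ordinary trehalose levels still goes onto the steel.

Pair each mutant with a parent of the same passage history and, if your strain switches, the same phase variant. Test fresh and passaged cultures, with growth measurements and blanks. Measure trehalose in the drying assay as well as after salt stress. If culture history changes the answer, claim it only for matching cultures. Should you have an inhibitor, run it against vehicle in the parent and each mutant. Treat that as supporting evidence, since it may hit other enzymes and survival may already be too low to fall measurably.

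Is this sure to work? No. It prevents you from rejecting copies you never tested, but there may be no useful target here. Even a mutant that grows normally and survives poorly gives you only a candidate, because a neighboring gene or a background change could be responsible. Complementation is the first thing to try, and an independent in-frame deletion is the alternative.

If all the single mutants survive normally, combine the mutations. Keep the family if any loss reduces survival, and move on only if survival holds with every copy removed.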